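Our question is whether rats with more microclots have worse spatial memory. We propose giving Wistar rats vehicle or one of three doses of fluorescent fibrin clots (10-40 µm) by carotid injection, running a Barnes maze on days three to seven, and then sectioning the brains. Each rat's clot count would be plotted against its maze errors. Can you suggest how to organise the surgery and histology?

Measure clot burden in separate rats at about one hour. In Wistar rats these clots can no longer be detected a day after injection, even when it went well. Counting after the maze could give you zero for every animal, whatever it received.

1. Assign rats at each dose to early histology or behaviour, using the same clot batch. A workable dose to build around is 10,000 clots.

2. Add a fixed number of differently coloured polystyrene beads to every injection, including vehicle. They will still show delivery after the maze. Use the fewest you can find reliably, as beads can open the blood-brain barrier and swell the hemisphere, and no dose is known to spare the barrier.

3. Place temporary ligatures on the external carotid and occipital arteries. Inject into the common carotid using a 29 G needle, then stop the bleeding and untie them.

4. Give intravenous fluorescent tomato lectin, 1 mg/kg, five minutes before fixing by perfusion. Stain for laminin, count particles and record whether each is inside, leaving or outside a vessel.

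5. Before starting behaviour, look at a few co-injected brains at 1 and 24 hours. A lack of beads means you should repair the injection technique. Beads with no clots at the first time mean you should test the label and look sooner. If clots are lost by the second time, use a fibrin stain to check for label loss and stay with early counts. If yours persist, try longer intervals before relying on counts after the maze.

6. Run the main cohorts, with spare animals to cover roughly one failed injection in five. Exclude any rat with far fewer beads than its dose should give.

Finally, relate each dose group's maze performance to the one-hour clot burden in its matching histology group, using the beads in each maze rat to confirm that its injection arrived.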